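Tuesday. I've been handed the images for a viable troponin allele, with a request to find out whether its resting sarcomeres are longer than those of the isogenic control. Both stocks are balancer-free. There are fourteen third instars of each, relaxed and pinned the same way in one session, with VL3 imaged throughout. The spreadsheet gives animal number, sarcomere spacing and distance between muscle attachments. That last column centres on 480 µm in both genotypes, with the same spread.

Could anything besides the allele separate these groups? My usual worry would be growth. Larger third instars carry longer sarcomeres, so if the mutants had bigger muscles, I could mistake their size for a phenotype. I would then need to confine both groups to a shared band of fibre lengths.

But the attachment distances settle that. The error would be about the slope of spacing on fibre length times the difference in average fibre length, and I have no such difference. Trimming the data would only cost me precision. With no balancers, there are no TM6B animals bringing Tubby's short sarcomeres into the control either.

So I'll do the ordinary analysis. I'll reduce each larva to one mean using all its fibres, plot the fourteen values per genotype, and run Welch's t-test. I'll send back the difference in micrometres with a 95% confidence interval, plus a sentence noting that muscle lengths were comparable.

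If the mutant does come out longer and they ask why, I'll suggest a crawling assay, since underused muscle can develop longer sarcomeres. Today's comparison can go ahead.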